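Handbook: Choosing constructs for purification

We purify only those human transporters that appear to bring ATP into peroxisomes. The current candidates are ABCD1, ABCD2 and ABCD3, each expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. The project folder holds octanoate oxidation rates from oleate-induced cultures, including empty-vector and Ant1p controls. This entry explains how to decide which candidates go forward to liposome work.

1. Reject neither ABCD2 nor ABCD3 on these rates. Oleate becomes oleoyl-CoA, which apparently competes with ATP at both transporters, even when controls work.
2. Regrow every strain overnight on 2% ethanol without fatty acids or Tween 80, an oleate ester. Enough β-oxidation capacity remains for the assay.
3. Remeasure octanoate oxidation and shortlist constructs exceeding ethanol-grown empty vector, since carbon source also affects the baseline.
4. Check whether adding oleate shrinks the ABCD2 and ABCD3 gains, because competition is only inferred from intact cells.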